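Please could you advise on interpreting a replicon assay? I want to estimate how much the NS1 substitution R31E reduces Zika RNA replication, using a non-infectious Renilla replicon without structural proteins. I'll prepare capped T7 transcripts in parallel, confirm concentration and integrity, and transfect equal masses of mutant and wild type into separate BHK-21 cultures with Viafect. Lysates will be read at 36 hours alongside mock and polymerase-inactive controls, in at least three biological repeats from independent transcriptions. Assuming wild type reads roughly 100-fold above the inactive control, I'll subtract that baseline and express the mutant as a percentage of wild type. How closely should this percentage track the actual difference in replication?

I'll follow the RNA from tube to light. Much stays in lipid complexes or is degraded in endosomes, and the remainder is translated and then copied. Could the mutant get a smaller start? One altered codon in roughly nine kilobases should barely affect packaging, uptake or translation of the upstream reporter. Capping and delivery might vary by a few tens of percent, but independent transcriptions keep that from consistently favouring one construct. It could blur a small defect, but would hardly create a severalfold one.

Luciferase made from input RNA could linger, but the inactive control puts that at about 1% of wild type, and it is subtracted. The rest depends on replication. Without structural proteins there is no spread, and separate cultures prevent wild-type NS1 from rescuing the mutant.

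I also wonder whether wild type could plateau and let the mutant catch up. That would compress the difference, but at 36 hours Zika replicons are usually still accumulating, so I expect little distortion.

I'd therefore expect the percentage to track replication well, within ordinary transfection scatter. I'd report it as relative replicon RNA accumulation at 36 hours, inferred from luciferase, rather than a copying rate. Values of a percent or two mean replication is near or below detection.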